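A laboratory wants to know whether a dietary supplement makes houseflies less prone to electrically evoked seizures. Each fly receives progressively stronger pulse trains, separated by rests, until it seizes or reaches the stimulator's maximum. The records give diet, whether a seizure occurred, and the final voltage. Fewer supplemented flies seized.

Randomize fresh flies on each diet between the original ladder and one starting above typical responder thresholds, keeping the same maximum, M.

To see why, suppose each fly has a fixed threshold T. It seizes whenever T ≤ M, so p(low start) = P(T ≤ M) = p(high start). If the extra weak trains protect a fraction s of would-be responders, then p(low start) = (1 − s) × p(high start). One ladder therefore cannot distinguish high thresholds from large s, which may differ between diets.

Such protection rests on limited fruit fly evidence, so compare both fractions within each diet before inferring thresholds.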